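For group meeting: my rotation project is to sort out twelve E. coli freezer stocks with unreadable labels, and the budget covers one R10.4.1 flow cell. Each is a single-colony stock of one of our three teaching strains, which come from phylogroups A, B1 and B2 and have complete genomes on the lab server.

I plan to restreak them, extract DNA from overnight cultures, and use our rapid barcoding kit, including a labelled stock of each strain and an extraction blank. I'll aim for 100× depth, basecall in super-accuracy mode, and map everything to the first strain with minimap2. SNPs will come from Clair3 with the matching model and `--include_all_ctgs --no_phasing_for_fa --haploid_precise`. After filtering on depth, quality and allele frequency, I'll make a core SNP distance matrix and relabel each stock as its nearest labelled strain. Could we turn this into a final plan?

We only need to choose among three known strains, and members of phylogroups A, B1 and B2 should differ by tens of thousands of core SNPs. Any error would have to be enormous to move a stock from one to another.

Native nanopore reads can produce systematic miscalls around methylated bases, and our strains may carry different methyltransferases. That could matter if we were separating outbreak isolates by a handful of SNPs. Here, the errors left after super-accuracy basecalling and filtering should be tiny beside the real distances, and each unknown will share its methylation pattern with a labelled stock processed in the same run. Mutations picked up during passage or restreaking should be similarly negligible.

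Mapping everything to the first strain means the other two will align less completely and lose their accessory regions. However, an unknown and its labelled counterpart will lose the same regions, leaving megabases of shared sequence to compare. A mixed stock could be obscured by haploid calling, but these came from single colonies, so we have little reason to expect one. Low-level barcode leakage should not survive the allele-frequency filter, and the blank covers contamination during extraction.

Capacity also looks reasonable. Fifteen genomes of roughly 5 Mb at 100× require about 7.5 Gb, which a healthy flow cell should deliver. Rapid barcodes often yield unevenly, but even a sample at 20× would almost certainly be identifiable.

The plan can stand as written. We'll restreak, sequence the twelve unknowns with the three labelled strains and the blank, build the core SNP matrix, and relabel each stock as its nearest labelled strain.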